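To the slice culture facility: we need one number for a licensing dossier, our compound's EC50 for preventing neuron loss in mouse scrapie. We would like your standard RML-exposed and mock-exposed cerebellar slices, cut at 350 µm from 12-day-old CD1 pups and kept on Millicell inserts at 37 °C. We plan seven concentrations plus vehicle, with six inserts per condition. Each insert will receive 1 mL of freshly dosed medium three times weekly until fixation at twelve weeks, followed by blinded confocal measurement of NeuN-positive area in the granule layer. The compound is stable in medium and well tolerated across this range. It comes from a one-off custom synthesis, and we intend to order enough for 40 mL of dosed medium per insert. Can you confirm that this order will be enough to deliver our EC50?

Three feeds a week for twelve weeks use 36 mL per insert, so your 40 mL covers the schedule with 4 mL spare, provided you count the dosed mock inserts too. Stability and tolerability are established, so I see no reason to budget for degradation or toxicity. Seven concentrations with six inserts each can also support a curve, if they span the active range.

An EC50 for protection, however, requires vehicle-treated infected slices to have lost substantially more neurons than mock slices by fixation. Here I hesitate over the mice. Prion disease progresses faster with higher PrP expression, and rapid degeneration in slices is mainly associated with overexpressing tissue. CD1 mice express normal levels and typically take around five months to reach terminal disease after intracerebral RML inoculation. Slices need not follow that timetable, and twelve weeks may suffice, but nothing you have described establishes it. They could be replicating prions while showing too little NeuN loss to fit a rescue curve.

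Could you simply extend the culture? Your reserve buys four feeds, or about nine days, with no second synthesis to fall back on. Ordering extra blindly would not tell you whether ageing slices ever give a usable difference. Measuring protease-resistant PrP would give an EC50 for a different endpoint, and switching to overexpressing mice would change the model behind your dossier figure.

So I cannot yet confirm the order. I am sure it covers twelve weeks of dosing, but unsure that twelve weeks will deliver your number. Hold the synthesis while we run RML and mock CD1 slices without compound, measuring NeuN at twelve weeks and at later points, say sixteen and twenty. Then size the order to the first time that shows clear loss with healthy mock slices, at 3 mL per insert per week plus your margin.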